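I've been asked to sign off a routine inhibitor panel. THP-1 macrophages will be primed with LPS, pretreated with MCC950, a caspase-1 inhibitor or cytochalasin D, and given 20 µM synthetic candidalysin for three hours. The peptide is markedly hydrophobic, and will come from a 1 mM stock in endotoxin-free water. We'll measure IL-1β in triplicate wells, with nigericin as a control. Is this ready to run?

The controls test the inhibitors, but nothing tests the physical state of the stimulus, a concentrated hydrophobic substance in plain water. If such a stock is really a slurry, it acts more weakly than its label implies, and inhibitors may simply map how cells respond to ingested solids.

Candidalysin can behave this way, remaining largely as microparticles. MCC950 and the caspase-1 inhibitor could both lower IL-1β, and we'd declare an NLRP3 mechanism that probably belonged to the particles. Cytochalasin won't sort it out, because blocking phagocytosis can reduce the response to dissolved peptide as well. Results from other labs are mixed, which is a reason to test our stock before signing.

I'll ask for new powder dissolved in neat DMSO at 1 mM, then a 0.1–10 µM pilot with LDH, matched 1% DMSO and a tolerance check. The panel should use a rising dose, probably no more than 1 µM. I'll inspect both preparations at 200×. I'll also spin 100 µL of each stock at 100 × g for five minutes, take off the upper 80 µL, restore the remainder to 100 µL with the same solvent, and assay equal volumes against unspun stock. If activity moves to the bottom fraction, it is travelling with particles, and that stock stays out of the panel.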